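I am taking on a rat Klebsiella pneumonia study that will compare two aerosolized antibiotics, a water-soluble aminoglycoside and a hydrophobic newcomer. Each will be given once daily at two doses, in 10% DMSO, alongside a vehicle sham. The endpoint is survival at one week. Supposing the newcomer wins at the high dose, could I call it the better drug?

One contestant is being tested in a medium chosen to suit its rival. Identical conditions can handicap treatments unequally, and a blank measures only what the medium does alone.

If DMSO holds the aminoglycoside back, I would overrate the newcomer. Limited evidence suggests that soluble silver compounds lose most of their high-dose benefit in infected mice when nebulized in 10% DMSO. The cause is unknown, so for rats and another drug class this is only a suspicion.

Still, sharing a solvent doesn't guarantee that it drops out, and a win would apply only to these formulations. I'll give the aminoglycoside in water, retain its DMSO arms as bridges at both doses, and run an infected sham for each vehicle. At each dose I'll estimate how its benefit over sham changes between vehicles. I'll rank the drugs in a common vehicle only if the confidence intervals exclude a change large enough to matter.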